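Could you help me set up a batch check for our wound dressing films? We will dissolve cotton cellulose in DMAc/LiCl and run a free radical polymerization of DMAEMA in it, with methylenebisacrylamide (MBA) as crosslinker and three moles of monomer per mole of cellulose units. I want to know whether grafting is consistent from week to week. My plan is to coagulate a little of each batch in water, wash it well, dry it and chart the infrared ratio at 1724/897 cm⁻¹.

The change that matters most comes before coagulation. Your recipe produces separate PDMAEMA microgel particles, roughly 30 µm in diameter, which stay in the film through days of washing and supply most of its ester band. They raise the ratio about ten- to twentyfold. Your chart would mainly follow those particles, and it could look steady while grafting varied.

I would run the check this way.

1. Withdraw a few millilitres of each well-mixed batch before any water is added, and divide the sample in two.
2. Add four volumes of DMAc/LiCl to the first portion and mix thoroughly.
3. Centrifuge it for 10 minutes at 1,448 × g, and keep the pellet.
4. Filter the supernatant through a sinter with 10–16 µm pores.
5. Precipitate the filtrate in water. Precipitate the second portion directly, then wash and dry both solids alike.
6. Divide the ester absorbance at 1724 cm⁻¹ by the cellulose absorbance at 897 cm⁻¹, using the same baselines every week.
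7. Wash, dry and scan the pellet. Expect PDMAEMA with no detectable cellulose. If cellulose bands do appear, include the pellet in the batch report.
8. Make a blank by stirring separately polymerized DMAEMA/MBA into cellulose solution. Take it through the same separation to estimate how much unattached polymer gets through.

Call the separated result "PDMAEMA retained after separation" on your forms. It may reflect grafts, but very fine gel and entrapped chains absorb at the same position. If your specification needs a mass percentage, first build a calibration from blends of known composition.

The directly precipitated portion is still useful, because it tracks the total PDMAEMA in a dressing cast from the whole mixture. Keep two charts, then, and use the one from centrifuged and filtered samples to decide which batches need investigating for a change in grafting.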